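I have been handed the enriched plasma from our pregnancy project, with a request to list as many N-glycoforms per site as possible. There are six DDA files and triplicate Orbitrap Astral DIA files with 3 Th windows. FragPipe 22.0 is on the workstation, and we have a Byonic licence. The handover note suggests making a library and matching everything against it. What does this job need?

With windows this narrow, most spectra are unmixed, and MS1 can supply the precursor's mass and charge. I can therefore identify glycopeptides without a library.

That matters because the default glyco-N-DIA export discards any glycan lacking a UniMod identifier. I could forfeit close to half of what I identify, and further injections or a bigger glycan database would meet the same filter.

So I will give Byonic the DIA files, have it compute precursors from MS1, and allow two per scan. I will set tolerances of 10 ppm for precursors and 20 ppm for fragments, filter each run to a 1% false discovery rate, and keep hits that recur across replicates.

Could I stay with MSFragger? Passing DIA off as DDA would yield next to nothing, and running DIA-Umpire first would give perhaps a quarter of Byonic's coverage.

Those proportions have little evidence behind them, so I will compare my own lists, including pairs lost at export. Peptide error control does not validate glycans, so I will also inspect Y ions and monoisotopic peaks.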